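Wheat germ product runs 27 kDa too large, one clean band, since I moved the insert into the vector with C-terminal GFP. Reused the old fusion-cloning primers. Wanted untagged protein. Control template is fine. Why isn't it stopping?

Your insert almost certainly has no stop codon. Primers designed for C-terminal fusions leave it out, so the ribosome continues in frame into the vector's GFP, which adds 27 kDa. One clean band and a normal control both fit, so the extract is fine.

Check the reverse primer or sequence the junction for an in-frame stop before the linker. For quick confirmation, look for green fluorescence in the reaction or probe a blot with anti-GFP.

The fix is to order a new reverse primer with a stop immediately after your last codon, ahead of the restriction site or assembly overlap, and reclone. Remember that it goes into the primer as the reverse complement. Alternatively, insert the stop into the existing plasmid by site-directed mutagenesis. I would use two stops in tandem, as wheat germ can read through a single one slightly. The GFP sequence can stay downstream, untranslated. Sequence the new clone, and check that the forward primer and vector add nothing unwanted at the N terminus.

If you need protein sooner, make a PCR template with the stop-containing reverse primer and a forward primer upstream of the promoter, keeping the translation enhancer. Leave some extra sequence after the stop, since wheat germ yields suffer with a very short 3′ untranslated region. Your original construct is also usable if it has a stop and a suitable promoter.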